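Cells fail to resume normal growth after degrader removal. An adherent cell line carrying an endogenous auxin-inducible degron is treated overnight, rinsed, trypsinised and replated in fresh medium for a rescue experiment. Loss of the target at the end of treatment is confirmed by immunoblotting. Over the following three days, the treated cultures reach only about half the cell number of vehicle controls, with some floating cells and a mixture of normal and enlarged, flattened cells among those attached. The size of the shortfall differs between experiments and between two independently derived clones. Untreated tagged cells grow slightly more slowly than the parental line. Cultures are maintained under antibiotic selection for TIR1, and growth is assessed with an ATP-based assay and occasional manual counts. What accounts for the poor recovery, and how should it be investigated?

The likeliest explanation is that overnight depletion pushes some cells into lasting arrest or death, while the rest regrow. Enlarged, flattened cells suggest senescence or failed division, and floaters suggest death. However, the target has only been shown to disappear, so slow return is a close second and needs excluding first.

Blot at 0, 6, 24, 48 and 72 hours after washout. If the protein remains low, wash three times with warm medium and change it again an hour later. Titrate down from the usual 500 µM IAA, or 1 µM 5-Ph-IAA for AID2, to the lowest effective dose. If it returns promptly, compare 2, 6 and 16 hour treatments. Recovery after short pulses alone points to accumulated damage. At 48 hours, measure EdU incorporation, DNA content and annexin V, adding p21 and senescence-associated beta-galactosidase if flat cells persist. Excess DNA content or multiple nuclei would indicate failed division.

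Replating may add to the loss, since depleted cells can tolerate trypsin or reattach poorly. Compare washout in place with replating equal viable numbers, and count attached cells the next morning. Drop selection during the experiment to remove another stress, and include auxin-treated TIR1-only or parental cells to test for compound toxicity.

The slight baseline slowdown suggests leaky degradation or an effect of the tag, and differing TIR1 levels could explain the clonal variation. Compare untreated target levels with the parental line and TIR1 between clones. If leakiness is substantial with wild-type TIR1, switch to TIR1(F74G).

Use daily nuclear counts as the main readout, because large cells contain more ATP and can mask the deficit. A normal doubling rate after a lag means the survivors have recovered, and halving the final number takes only one lost doubling. If even short pulses cause lasting arrest, do the rescue by expressing an untagged copy before adding auxin.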